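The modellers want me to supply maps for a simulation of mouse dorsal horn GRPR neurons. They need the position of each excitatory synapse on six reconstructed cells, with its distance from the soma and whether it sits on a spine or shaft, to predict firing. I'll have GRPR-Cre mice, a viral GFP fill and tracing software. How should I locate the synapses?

Whichever label I choose, the model will treat unlabelled membrane as having no input. That asks a lot of a marker, since one that gives a nearly full map of one cell type can leave holes in another, and the holes look like real gaps.

My habit would be to stain for Homer. But at many synapses on GRPR neurons it is hardly visible, and spines often appear empty. This has no known explanation: adjacent synapses are bright, and the cells have normal Homer1 mRNA. I'd hand over too few inputs, possibly with a distorted distribution, and the modellers might compensate by making each too strong.

So I'll co-inject Cre-dependent PSD95-tagRFP virus with the fill and wait about 18 days. Whole-cell maps need sparse labelling, so I'll pilot dilutions and trace only isolated cells expressing both constructs. I'll image with the 63×/1.4 objective at 0.3 µm steps, and compare spine density with fill-only cells in case the tag changes it. The coordinates I send will be those of tagRFP puncta inside filled spines and shafts.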